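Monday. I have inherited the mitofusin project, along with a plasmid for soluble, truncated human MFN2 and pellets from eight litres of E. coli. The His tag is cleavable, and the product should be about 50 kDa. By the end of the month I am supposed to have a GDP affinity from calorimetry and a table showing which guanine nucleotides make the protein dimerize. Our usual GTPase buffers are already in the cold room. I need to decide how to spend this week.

A rushed prep would give me too few apparent binding sites and a "no nucleotide" control full of dimers. In our usual 400 mM salt and 5 mM MgCl₂, MFN2 holds on to nucleotide from the bacteria. Its GDP leaves slowly, and the dimer outlasts hydrolysis, which slows exchange further.

So I need fresh buffers with much more salt and no magnesium. Magnesium generally helps nucleotide stay bound, while salt may loosen the dimer's salt bridges. Their effects have not been separated, so I will change both. Everything stays at 4 °C and pH 7.5, with 2.5 mM β-mercaptoethanol until the last column.

1. I will lyse in 50 mM HEPES, 1 M NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I.
2. I will wash the Ni-NTA with 20 mM HEPES, 1 M NaCl and 30 mM imidazole, then elute with imidazole raised to 300 mM.
3. The eluate gets protease and overnight dialysis against 20 mM HEPES and 800 mM NaCl.
4. After removing the protease, I will reload onto Ni-NTA in dialysis buffer and recover the protein with wash buffer.
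5. Magnesium first appears at gel filtration, in 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂. Only the dimerization batch gets 1 mM DTT.

I want light scattering to show about 50 kDa, but a monomer can still contain GDP. I will therefore also denature some and run ion-pair reversed-phase HPLC at 254 nm. If nucleotide lingers, longer washing and dialysis seem sensible, though that is untested.

For the table, I will give 50 µM protein two hours at room temperature with 500 µM ligand. GTP and GDP·BeF₃⁻ should give dimers, whereas GDP, GTPγS and GMPPNP should not. Calorimetry starts at 80 µM protein with 1–2 mM GDP in the syringe. A stoichiometry between 0.5 and 1 will not alarm me if the HPLC is clean.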